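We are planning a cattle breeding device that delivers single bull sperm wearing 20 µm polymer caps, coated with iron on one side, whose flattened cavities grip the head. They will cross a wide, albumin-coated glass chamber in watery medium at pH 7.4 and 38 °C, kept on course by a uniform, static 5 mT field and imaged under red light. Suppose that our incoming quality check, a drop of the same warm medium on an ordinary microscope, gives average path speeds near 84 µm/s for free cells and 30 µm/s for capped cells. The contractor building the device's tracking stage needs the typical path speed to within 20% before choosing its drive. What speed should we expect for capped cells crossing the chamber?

My starting figure is 30 µm/s, since it already includes the cap's drag. Medium and temperature match, red imaging light should be benign, and albumin limits sticking. Sperm swim near glass in both settings, so I expect little difference from the walls.

That leaves the field. Being uniform, it cannot pull the cap along, but it does exert torque. A sperm head normally rocks with every beat, and this one is gripped by a cap that the field holds on course. Could that stop the rocking?

If I assume a film 10 nm thick over 200 µm², magnetised at 10⁶ A/m, the aligning stiffness is 2 × 10⁻¹⁸ m³ × 10⁶ A/m × 0.005 T = 10⁻¹⁴ N m per radian. Viscous resistance to rocking at about 100 radians per second is 8πηr³ω, or roughly 25 × 0.0007 × 10⁻¹⁵ × 100 ≈ 2 × 10⁻¹⁵ in the same units. The field could therefore restrain the head within each beat, which the quality check never tests.

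Which way would the speed move? With an unchanged beat, less recoil should give more forward travel. But flagellar motors respond to load, and restraining the base can change the beat's amplitude and frequency, cancelling or reversing that gain. The cap's drag remains, so I see no reason to expect a return to 84 µm/s.

I expect a few tens of micrometres per second, with 30 µm/s as a placeholder, but I cannot vouch for it within 20% and am unsure of the direction of any shift. Before the contractor chooses a drive, I would track about thirty capped cells in warm medium on albumin-coated glass, each with the uniform 5 mT field off and on, and supply the field-on median.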